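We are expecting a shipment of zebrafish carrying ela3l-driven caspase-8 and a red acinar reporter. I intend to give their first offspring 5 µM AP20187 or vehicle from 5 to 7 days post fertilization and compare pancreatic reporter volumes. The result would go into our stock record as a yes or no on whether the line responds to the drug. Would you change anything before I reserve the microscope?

Your schedule suits this job. Starting on day 5 causes trouble when an experiment needs virtually every acinar cell gone, as when asking whether regrowth comes from progenitors. It leaves about a twentieth of the tissue, so those experiments use days 7–9. You only need to record whether the line responds, and losing some nineteen twentieths of the tissue answers that clearly.

Divide reporter-positive siblings between drug and vehicle, treat on day 5, and wash both groups on day 7. Reserve the microscope for a day between 9 and 11, since dying tissue keeps clearing after the drug is removed. Image both groups with the same settings, and divide treated reporter volume by control volume. A small red remnant is expected from a working line, and some bright specks may simply be debris or clumped protein.

If the treated volume is a small fraction of the control, enter a yes. If the groups look alike, check the drug stock and genotypes and repeat the test.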